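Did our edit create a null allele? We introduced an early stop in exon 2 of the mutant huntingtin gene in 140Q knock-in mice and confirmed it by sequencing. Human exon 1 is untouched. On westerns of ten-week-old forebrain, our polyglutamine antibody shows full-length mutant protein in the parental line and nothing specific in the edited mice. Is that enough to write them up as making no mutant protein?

Endogenous exon 1-sized huntingtin can escape detection by the polyglutamine antibody 1C2, so a blank lane is insufficient. Reblot whole lysate with mEM48, starting at 1:50, to see soluble fragment and aggregates. Transfer the stacking region too, and use nitrocellulose because PVDF can lose the fragment.

Expect roughly 50 kDa on Tris-glycine gradients, even with longer alleles, but possibly 100 kDa on Tris-acetate. The band should align with a repeat-matched exon 1 control and be absent from wild type. Labs' experiences differ, so check antibodies and membranes side by side.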